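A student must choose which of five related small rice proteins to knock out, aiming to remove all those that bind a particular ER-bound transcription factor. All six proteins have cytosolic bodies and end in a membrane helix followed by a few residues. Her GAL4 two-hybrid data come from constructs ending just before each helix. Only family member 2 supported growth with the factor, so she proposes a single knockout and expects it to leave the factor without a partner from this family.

Every construct stops short of a tail anchor, so the four negatives describe only fragments.

**Can she exclude the other four genes?**
No. An anchor region may provide the interface or orient the partners, and deleting it can abolish a real signal. Member 2 binds through its cytosolic domain, but overlooked relatives could still bind in her knockout.

**What should she do before choosing targets?**
She should make full-length, N-terminal GAL4 fusions of all six proteins her main test, since anchored proteins can work selectively in this system. For each pairing, she compares both intact, either one shortened and both shortened, swapping bait and prey and selecting for histidine and adenine reporters. She also checks expression and includes empty vectors and an unrelated ER tail-anchored protein.

**Which genes then go on the knockout list?**
She should include each member that gives selective growth and is confirmed in rice cells by co-localization and reciprocal co-immunoprecipitation. Evidence for the anchored assay comes from few proteins, so remaining negatives need split-ubiquitin or testing in rice before she dismisses them.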